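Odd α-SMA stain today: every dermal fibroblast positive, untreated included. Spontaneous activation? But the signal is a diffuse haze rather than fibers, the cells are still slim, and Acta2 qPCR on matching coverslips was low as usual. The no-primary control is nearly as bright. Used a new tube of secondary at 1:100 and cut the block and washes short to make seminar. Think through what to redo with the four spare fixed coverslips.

This looks like secondary antibody background. The nearly as bright no-primary control is the giveaway, and slim cells, no fibers and low Acta2 all argue against activation. Most likely 1:100 was too concentrated, made worse by the short block and washes. A bad tube is less likely.

I'll use two spares first and hold two back:

1. I'll check the new tube's species and concentration, then spin it to pellet aggregates.

2. After the usual permeabilization, I'll block both for a full hour in 5% serum from the secondary's host.

3. One gets the usual α-SMA primary and the other gets block alone.

4. Both get secondary at 1:500 for an hour, with three washes of 5 to 10 minutes after each antibody.

5. I'll image both at the settings from my last good stain.

If a spare is TGF-β treated, it should get the primary, since clear fibers would prove the stain works.

If the no-primary is dark, I'll stain the last two the same way. If it's still bright, I'll use a proven secondary on them instead. A quick look at a spare before staining will also catch fixation autofluorescence, which would call for a far-red secondary. Today's images stay out of the analysis.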